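A blocking antibody is meant to catch a protein before it acts. One that stops the human cell-death protein BAK after incubation on ice can seem useless against mouse BAK, which it binds more slowly, yet work after a warm incubation. A convenient test condition can hide an ability that another would reveal.

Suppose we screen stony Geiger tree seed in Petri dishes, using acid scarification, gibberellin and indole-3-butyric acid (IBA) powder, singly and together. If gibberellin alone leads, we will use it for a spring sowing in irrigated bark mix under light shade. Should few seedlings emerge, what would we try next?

The choice is made in one environment and applied in another, so candidates ill suited to the first are underrated. The dish corresponds to the ice, although warming is no remedy here. In the related Cordia boissieri, gibberellin alone wins in dishes but fails in soil, where the full combination succeeds. Possibly irrigation removes hormone before it penetrates an intact stone. For Geiger tree, such a reversal is only a suspicion.

Try the rejected combination next, since steps that look useless or harmful in dishes may succeed in draining soil. In normally watered production containers, sow about 70 seeds each untreated, with each single treatment, with acid plus gibberellin, and with all three. Calibrate acid time for this species, scarify first and apply powder last. Drop nothing until you have counted live seedlings for at least two months.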